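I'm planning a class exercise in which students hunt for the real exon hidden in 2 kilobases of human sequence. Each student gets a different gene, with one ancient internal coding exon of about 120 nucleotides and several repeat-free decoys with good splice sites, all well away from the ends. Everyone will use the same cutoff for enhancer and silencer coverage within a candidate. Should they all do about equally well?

Probably not, because you're giving everyone the same pass mark on different material. A fixed mark is easy to clear wherever the general level is favourable, and hard to clear elsewhere, whatever the merits of the individual case.

Each student's stretch of intron sets that general level. Someone whose region abounds in enhancers and lacks silencers may find that several decoys pass. Someone with the opposite sort of region may reject everything, including the exon. Both could think that they had counted wrongly.

Have them ask which candidate differs from its surroundings. True exons tend to be richer in enhancers and poorer in silencers than their flanks, while decoys mostly match theirs. This improves the calls, most clearly for silencers, although some will still be wrong.

Students should highlight every base covered by a motif, one list at a time. The highlighted fraction of the candidate, ignoring three bases at each end, is De. The fraction across 100 bases on each side, after gaps of 20 upstream and 6 downstream, is Di. They then calculate (De − Di) / max(De, Di), looking for a positive enhancer value and a negative silencer value.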